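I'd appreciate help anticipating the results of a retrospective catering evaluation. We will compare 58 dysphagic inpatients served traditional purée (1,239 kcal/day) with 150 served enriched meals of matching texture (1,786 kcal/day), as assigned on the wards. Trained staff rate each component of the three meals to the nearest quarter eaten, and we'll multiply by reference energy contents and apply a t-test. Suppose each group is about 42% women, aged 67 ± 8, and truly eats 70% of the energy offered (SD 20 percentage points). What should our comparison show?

Ward assignment could distort your comparison if one group were older or included more women and consequently ate less. Here, though, age, sex and the fraction eaten are the same in both groups. Erasing the difference would require the enriched group to eat only about 49% of their food, against the 70% you specify.

I would also check whether quarter-portion scoring transfers from ordinary plated meals to purées. It relies on distinguishable components, standard portions and energy being proportional to the amount eaten. Purées can smear or run together, but their uniformity makes that last assumption particularly good, and your textures match. Rounding errors should largely average out across components and meals, with little reason to favour either diet.

You should see mean intakes of about 867 kcal/day (SD 248) with traditional purée and 1,250 kcal/day (SD 357) with enriched meals. The difference is about 383 kcal/day, or 44%, with a standard error near 44 and a 95% confidence interval of roughly 295 to 470. Welch's t-test, appropriate for the unequal spreads, should give t near 8.8 and p well below 0.001. The enriched group takes in clearly more energy by eating the same fraction of a richer menu.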